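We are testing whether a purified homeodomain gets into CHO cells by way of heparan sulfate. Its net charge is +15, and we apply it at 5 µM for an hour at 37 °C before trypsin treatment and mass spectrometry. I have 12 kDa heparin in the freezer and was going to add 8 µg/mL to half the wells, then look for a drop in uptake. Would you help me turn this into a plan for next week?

Replace the single dose with a series, because 8 µg/mL could raise uptake even if your hypothesis is right.

That dose supplies 8/12 = 0.67 µM chains, giving 7.5 proteins per chain. Capacity is only around 3.7, estimated as the chain's 55 charges divided by your 15. Overloaded long chains can cluster protein into particles that cells appear to engulf efficiently. Labs also see inhibition at low doses, so the ratio cannot tell you which to expect.

1. Try 0, 2, 8, 16, 50 and 100 µg/mL before committing to replicate numbers. The last two provide at least three sites per protein and are your competition controls.

2. Examine protein alone and the 8 and 100 µg/mL mixtures by dynamic light scattering. Do not spin or filter the mixtures before dosing.

3. Repeat any enhancing dose at 4 °C beside chilled protein-only wells, since cooling alone may halve uptake.

4. Retest that dose using a fragment of 20 sugar residues.

A boost that accompanies particles, turns into inhibition when cold and vanishes with the fragment suggests aggregate endocytosis. Confirm the entry route in heparan sulfate-deficient CHO cells.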